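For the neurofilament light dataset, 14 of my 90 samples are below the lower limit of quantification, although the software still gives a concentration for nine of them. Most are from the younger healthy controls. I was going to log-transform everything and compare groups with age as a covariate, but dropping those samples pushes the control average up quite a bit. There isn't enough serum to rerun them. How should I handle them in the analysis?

Keep all 90 and use censored (Tobit) regression, since dropping the lowest values biases the control mean upward.

1. Mark all 14 as left-censored at the quantification limit, corrected for dilution.
2. Model log concentration against group and age. In R, survreg handles this with left censoring and a Gaussian distribution. Exponentiate the group coefficient to get an adjusted geometric mean ratio.
3. As a sensitivity analysis, use the nine reported values, which are imprecise but informative, and censor the other five at the detection limit.
4. Report the number censored in each group and whether the analyses agree.

Avoid substituting half the limit, which can distort the age slope. Also check that the groups overlap in age, because adjustment is unreliable otherwise.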